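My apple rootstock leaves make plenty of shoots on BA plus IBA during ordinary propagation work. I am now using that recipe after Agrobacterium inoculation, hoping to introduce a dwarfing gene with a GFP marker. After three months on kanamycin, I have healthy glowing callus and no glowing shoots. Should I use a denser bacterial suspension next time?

**Best answer:** Try another auxin before adding bacteria. Lasting fluorescence shows that gene delivery works, but those cells may need different hormones from ordinary leaves, and changing the IBA dose alone may never help. Run IAA alongside IBA at 0.1, 0.2, 0.3, 0.4 and 0.5 mg/L across a few BA levels, since wider spacing can miss the response. Use inoculated leaves on kanamycin, and leave each group on its assigned hormones until shoots develop. Choose by independent glowing shoots per inoculated explant. The evidence favoring IAA comes from one grapevine cultivar, so let your apple counts decide.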